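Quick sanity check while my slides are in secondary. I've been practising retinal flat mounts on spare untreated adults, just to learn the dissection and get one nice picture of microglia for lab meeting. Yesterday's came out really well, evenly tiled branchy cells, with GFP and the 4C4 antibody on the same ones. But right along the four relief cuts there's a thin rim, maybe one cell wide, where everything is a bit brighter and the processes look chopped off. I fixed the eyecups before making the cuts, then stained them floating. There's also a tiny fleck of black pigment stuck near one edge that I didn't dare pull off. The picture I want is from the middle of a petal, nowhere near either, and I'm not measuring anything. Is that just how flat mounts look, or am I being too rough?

That's just how flat mounts look, and it doesn't sound as though you're being too rough. The scissors sever any processes crossing the cut, and antibody gets in more easily at an exposed edge, so a thin, brighter rim with chopped-off branches is expected. Because you fixed before cutting, the cells couldn't have reacted to the cuts. Evenly tiled, branchy cells labelled with both GFP and 4C4 are just what you want from an untreated retina.

The black fleck is almost certainly a bit of retinal pigment epithelium. You were right to leave it, as pulling it off risks a tear and it's nowhere near your field.

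Go ahead and take your picture from the middle of the petal. Set the exposure on that region so the bright rim doesn't influence it, and take a short z-stack through one layer of microglia, using roughly 1 µm steps at 20x or 40x. A maximum projection will show the branches nicely without piling up cells from different depths. Green and magenta with a scale bar will look good at lab meeting.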